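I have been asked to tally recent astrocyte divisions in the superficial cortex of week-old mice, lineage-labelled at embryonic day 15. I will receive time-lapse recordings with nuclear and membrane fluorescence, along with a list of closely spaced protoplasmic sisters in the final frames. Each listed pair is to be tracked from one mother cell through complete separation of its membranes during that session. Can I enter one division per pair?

When would a close pair fool me? In a snapshot of cortex like this, neighbouring sisters stay common as proliferation drops, so proximity cannot date their birth. I would then need EdU or Ki67 to measure proliferation.

Here, though, every entry comes with a recording of one cell becoming two. That gives me the timing and shows that the split finished. However long the daughters stay together afterwards, the event happened during the session. I will score one recent division for each listed pair and report the total with the observation time.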